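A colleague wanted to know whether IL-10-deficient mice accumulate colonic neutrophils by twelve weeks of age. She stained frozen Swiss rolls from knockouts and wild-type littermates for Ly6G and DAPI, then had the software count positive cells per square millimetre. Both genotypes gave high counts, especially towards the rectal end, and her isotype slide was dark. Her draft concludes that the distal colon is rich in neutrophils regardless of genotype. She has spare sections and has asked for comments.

Restain the spare sections for neutrophil elastase, EpCAM and DAPI, and count only elastase-positive cells that are not epithelial. Absorptive colonocytes in the distal mouse colon express Ly6G strongly without any inflammation, whereas proximal epithelium has little or none. They could account for most of her positive cells and for the rise towards the rectum.

The dark isotype slide offers no protection, because the expression is real. A higher threshold will not help either. Nor can she subtract the wild-type count, since inflammation can expand these colonocytes and ulceration can remove them.

She should repeat the measurement as follows.

1. Try the panel on healthy proximal, healthy distal and inflamed tissue. Include Ly6G in this pilot to see the epithelial signal with her own clone and fixation. The evidence for the pattern comes mainly from female BALB/c mice, so her colony is worth checking.
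2. Analyse a stretch at the same distance from the anus in every roll.
3. Label EpCAM-positive cells as epithelium first. Count elastase-positive cells among the remainder, and confirm ring-shaped or lobed nuclei in a subset.
4. Score crypt abscesses and neutrophils lodged between epithelial cells by eye, because adjacent signals overlap.
5. Divide each mouse's total by the millimetres of muscularis mucosae examined. Oedema enlarges tissue area and would dilute her present measure.

This counting procedure has not been benchmarked, so she should check that healthy wild-type distal colon now scores close to zero. Unbroken rows of counted cells along the surface or crypts suggest that colonocytes are still slipping through. If she keeps the Ly6G images, the legend should attribute such rows to distal colonocytes. The conclusion about genotype must wait for the recount.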